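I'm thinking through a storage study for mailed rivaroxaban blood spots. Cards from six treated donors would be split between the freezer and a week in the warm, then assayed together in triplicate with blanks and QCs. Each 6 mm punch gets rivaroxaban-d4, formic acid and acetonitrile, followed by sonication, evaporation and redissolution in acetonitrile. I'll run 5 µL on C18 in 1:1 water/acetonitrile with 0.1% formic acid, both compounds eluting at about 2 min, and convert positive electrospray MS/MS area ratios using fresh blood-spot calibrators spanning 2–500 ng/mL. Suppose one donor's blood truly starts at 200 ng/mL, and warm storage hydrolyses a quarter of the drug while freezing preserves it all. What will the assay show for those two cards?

Let's start with what is on the cards: 200 ng/mL of intact drug in the frozen one and 150 in the warm one. We add the d4 standard after storage, so it cannot cancel that loss.

Could blood components distort ionisation? With a two-minute elution, some suppression is plausible, but drug and d4 elute together and are suppressed almost equally. To hide the loss, we would need their ratio to rise by a third in the warm extract alone. A residual effect of roughly a few percent is more realistic, especially with the same donor's blood on both cards.

Could we count hydrolysed drug as parent? Ring opening adds 18 mass units, and cleavage gives other masses, so the products miss the parent transition. One would have to coelute and revert efficiently to the parent ion in the source to fill the gap, which is unlikely for these more polar compounds.

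So we expect about 200 ng/mL from the frozen card and about 150 ng/mL from the warm one, within ordinary assay error. The warm-to-frozen ratio should be near 0.75, correctly revealing the loss.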